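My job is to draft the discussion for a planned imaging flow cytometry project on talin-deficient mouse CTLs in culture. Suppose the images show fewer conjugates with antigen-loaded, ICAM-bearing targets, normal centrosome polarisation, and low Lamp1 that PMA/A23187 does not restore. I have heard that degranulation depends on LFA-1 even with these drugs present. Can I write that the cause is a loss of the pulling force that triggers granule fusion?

I can offer that as the probable explanation, but I cannot state it as fact. Force through LFA-1 and talin most likely helps set off fusion, yet these images would look the same if the two proteins merely kept the cells attached.

The pattern itself needs no softening. Talin loss cuts conjugates and degranulation, largely spares CD69 and polarisation, and is not corrected by the drugs. PMA/A23187 alone gives strong CD69 with modest Lamp1, and robust release against these targets requires antigen and LFA-1. Failed rescue therefore gives me no grounds for placing talin in the fusion machinery.

Other groups do not all see the same drug response, so I should show ours. I will ask for control and knockout samples with medium, drugs, targets and both, each with blocking or isotype antibody, stained for Lamp1 and CD69. Conjugates should be expressed as a fraction of all T cells.

Provided that targets add much more than drugs alone, I will write: “Talin supports target contact and robust degranulation, and probably also transmits force that promotes fusion.”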